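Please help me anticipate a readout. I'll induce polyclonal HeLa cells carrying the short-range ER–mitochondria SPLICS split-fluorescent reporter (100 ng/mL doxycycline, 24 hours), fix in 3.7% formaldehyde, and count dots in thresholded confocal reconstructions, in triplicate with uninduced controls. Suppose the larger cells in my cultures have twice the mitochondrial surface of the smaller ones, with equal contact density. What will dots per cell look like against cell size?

I'll start from the geometry. Contact number is density multiplied by mitochondrial surface, so twice the surface at equal density gives twice the contacts. What I need to check is whether a contact is equally likely to become a counted dot in large and small cells.

My first concern is reporter level. More reporter could lift faint contacts above threshold, and because the complemented fluorophore is very stable, it could also hold some contacts together. Uninduced controls would not correct for that. But all these cells get the same doxycycline dose for the same time, so an overall induction effect should scale both groups similarly. Polyclonal expression will vary, yet to erase the trend it would have to fall with size enough to halve detection in the larger cells. Larger cells generally make protein roughly in proportion to their volume, so I expect similar concentrations, with the variation mostly adding scatter.

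I also wonder about neighbouring dots merging, since confocal resolution is roughly 250 nm laterally and worse axially. That causes undercounting, but at equal contact density the spacing along mitochondria is the same, so about the same fraction should merge in both groups. The cancellation would weaken if large cells packed their mitochondria more tightly around the nucleus. Larger HeLa cells usually also spread further, so I would expect at most a slight flattening, provided the stacks cover each whole cell.

I therefore expect dots per cell to rise with size, roughly in proportion to mitochondrial surface, with the larger cells showing about twice the count of the smaller ones and considerable scatter around that trend. Dots per unit of mitochondrial surface should be roughly flat. The higher count would reflect more mitochondrial surface with unchanged ER coupling, so I would normalise to a mitochondrial marker when comparing conditions that change cell size.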